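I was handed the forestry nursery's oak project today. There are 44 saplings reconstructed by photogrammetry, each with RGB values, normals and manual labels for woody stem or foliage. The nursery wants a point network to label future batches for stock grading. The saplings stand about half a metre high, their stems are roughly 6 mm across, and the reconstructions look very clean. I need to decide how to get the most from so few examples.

I should test coordinate jitter much wider than those stems. My instinct says one millimetre, but that probably leaves 44 memorisable layouts. Several centimetres could push the network towards colour and normals, even though the saplings will resemble fog.

I will normalise height, fix the normals, and redraw independent, unclipped Gaussian offsets at each load, changing only training coordinates. My grid is σ = 0, 2, 4, 8 and 12% of height, extended if still improving. I cannot assume this works for oaks, so I will repeat seeds and settle where validation stem F1 flattens.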